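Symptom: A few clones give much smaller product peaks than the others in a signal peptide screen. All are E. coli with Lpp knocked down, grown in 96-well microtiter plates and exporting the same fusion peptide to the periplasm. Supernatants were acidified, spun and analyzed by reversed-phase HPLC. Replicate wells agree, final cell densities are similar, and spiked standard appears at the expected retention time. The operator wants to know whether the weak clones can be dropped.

Likely cause: These clones release less peptide, as is expected when signal peptides differ in performance.

What to rule out: A small peak can be misleading after strong Lpp knockdown in a stirred tank. In that setting the product appears to be sheltered in outer membrane vesicles that survive acid, and a good spike does not reveal the loss. These cultures were grown in microtiter plates, where the acid and HPLC procedure remains usable even with Lpp knocked down. The ranking can therefore be read in the normal way.

Action: Check that the integration baselines are consistent and that standards at the start and end of the sequence agree. Convert peak areas using the calibration curve, correct for dilution and average the replicate wells. Drop the clones that are consistently low and keep the best. No additional extraction is needed for this decision.

If the selected clones later move to a reactor, measure SDS-treated whole supernatant on a Tricine gel there, and resume relying on HPLC once the two methods agree.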